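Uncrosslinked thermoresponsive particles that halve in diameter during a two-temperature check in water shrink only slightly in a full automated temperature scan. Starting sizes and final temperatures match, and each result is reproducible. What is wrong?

Probably nothing is wrong with the instrument, and the difference is heating rate. Uncrosslinked PNIPAM particles can reorganise as they cross the transition, and similar polymers may too. The mechanism is uncertain, but a sudden jump probably forms many small, dense globules that merge poorly. A scan lingers near the transition, letting chains gather into fewer, larger ones, which can hide almost all the size reduction. In water, waiting is unlikely to erase the difference.

Use a fresh aliquot for each check:

1. Jump to the final temperature and hold for the scan's full duration. If the size stays small, the heating path matters. If it creeps up, time spent hot is responsible, so shorten the run.
2. Repeat the scan at a fivefold to tenfold dilution. More shrinkage supports merging. A higher final derived count rate after your original scan than after the jump, at equal concentration, points the same way.
3. If these are inconclusive, compare the methods' settings. Both need temperature-corrected water viscosity and enough equilibration, usually five to ten minutes at most. A size that keeps falling after the scan ends indicates lag.

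Measure the reduction with direct jumps at about 10 °C/min or faster, and use the scan to locate the transition. For a curve with minimal merging, jump a separate dilute aliquot to each temperature in a preheated cuvette. Keep concentration fixed and report the heating rate with the sizes. If you need the same size regardless of heating history, you will probably need light crosslinking.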